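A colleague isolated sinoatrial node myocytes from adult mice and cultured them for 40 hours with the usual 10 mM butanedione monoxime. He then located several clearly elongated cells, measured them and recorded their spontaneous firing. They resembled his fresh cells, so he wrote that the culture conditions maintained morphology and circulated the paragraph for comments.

The paragraph claims more than these measurements support. Choosing cells for their elongated shape nearly guarantees a normal length. With butanedione monoxime, a small minority stays convincing while the population grows shorter and rounder, much as it does with nothing added.

I recommend repeating the culture in 20 µM (S)-nitro-blebbistatin, present during both plating and maintenance and rinsed away before recording. It should conserve cell length as well as the proportion of spindles. Conventional blebbistatin at approximately 6.5 µM also conserves length, although that proportion slips a little.

Outcomes are not consistent across laboratories, so he should run both drugs beside his original medium and an additive-free control, using shared isolations. He should choose wide fields at random at the start and at 40 hours. For each, he should report the cell count, the percentage of all cells that are elongated, and midline lengths, specifying whether those lengths include round cells.

For now, he can say only that some cells remained suitable for recording.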